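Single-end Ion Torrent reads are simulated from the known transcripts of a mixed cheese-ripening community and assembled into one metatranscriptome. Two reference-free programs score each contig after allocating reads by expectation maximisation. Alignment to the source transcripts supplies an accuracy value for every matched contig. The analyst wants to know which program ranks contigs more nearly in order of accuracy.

Suppose contig A is an exact fragment of contig B. Every read fitting A also fits B, while some fit only B. If B explains the coverage throughout, successive rounds of allocation can drive A's share towards zero, taking its score to the bottom.

Accuracy, however, is F = 2PR/(P + R), where P is the correct fraction of the contig and R is the recovered fraction of its transcript. Read allocation appears nowhere in this formula, so A can match its own source transcript very well.

The data therefore mix read-supported contigs with redundant ones that score low regardless of F. A correlation over that mixture depends on how many contigs each program sends to the bottom and how it orders them, which can outweigh its grading of the rest.

It follows that two calculations are needed. Compute both Spearman correlations on all matched contigs. Then identify each program's bottom band, check it against read counts and containment, remove the union of the bands, and compute both again. Because removal depends on the scores, report both calculations with their counts, and declare a winner only if they concur.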